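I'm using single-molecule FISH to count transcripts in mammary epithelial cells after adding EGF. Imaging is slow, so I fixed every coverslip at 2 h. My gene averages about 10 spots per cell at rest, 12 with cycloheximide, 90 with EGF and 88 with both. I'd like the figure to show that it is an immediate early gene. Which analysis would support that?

Most people would compare 88 with 90 and conclude that new protein is unnecessary. However, a spot count shows only how much RNA was present at fixation. Cells given both treatments could have had half the normal induction at 1 h and made up the difference since. Cycloheximide may allow this by switching on stress kinases and preventing synthesis of the repressors that end the response. Missing repressors may matter little without EGF, so your 12 spots offer no guarantee.

You need coverslips fixed while the gene is first coming on.

First, find that moment with an EGF series at 0.5, 1, 2 and 4 h. A fast rise won't settle the class, because protein-dependent genes can respond inside an hour.

Next, fix resting (U), EGF (S), cycloheximide (C) and doubly treated (B) cells at that moment and a later one. A reasonable starting dose is 20 μM, added 10 minutes ahead of EGF, with equal drug time for C.

For each time with significant induction across independent cultures, put the untransformed mean counts into 1 − (B − U)/(S − U). Also try 1 − (B − C)/(S − U), which assumes the drug's contribution simply adds on, and disclose any disagreement in class. Your present counts give 2.5% and 5% inhibition, but only for 2 h.

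Then judge the whole series. Values below 20% from onset, including negative ones, support immediate early. An early 20–80% makes the gene probable second phase, suggesting that full induction needs new protein. More than 80%, without a drug-only response, makes it clear second phase.

Finally, put all four curves in your figure so readers can see any suppression and rebound. That check matters because the cutoffs are conventional, the rebound mechanism is inferred, and the evidence comes from a different cell system. Your current caption can say only "cycloheximide-resistant at 2 h, class unresolved."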